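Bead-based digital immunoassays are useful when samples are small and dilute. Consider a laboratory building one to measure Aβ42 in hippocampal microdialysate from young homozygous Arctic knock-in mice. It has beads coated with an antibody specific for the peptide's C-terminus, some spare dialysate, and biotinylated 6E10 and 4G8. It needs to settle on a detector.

Dismissing 4G8 because its epitope contains the Arctic substitution could cost the assay sensitivity. Affinity is only one contributor, alongside background, epitope access and peptide truncation. Indeed, limited evidence favors 4G8 for young Arctic brain on MSD plates, although a bead assay needs its own ranking. Serially dilute pooled dialysate and test it with each detector. Adopt the one that remains quantifiable at the highest dilution while diluting linearly and recovering added peptide. Because good sensitivity does not guarantee accuracy, calibrate with Arctic Aβ42 before quoting absolute values.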